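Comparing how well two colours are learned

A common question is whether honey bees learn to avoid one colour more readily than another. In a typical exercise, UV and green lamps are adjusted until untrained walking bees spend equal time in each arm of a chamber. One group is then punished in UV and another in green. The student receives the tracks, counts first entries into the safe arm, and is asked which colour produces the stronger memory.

The answer depends on where choices started. UV tends to hold confined bees longer, so equalising time dims it until perhaps only a third enter it first. Against a 50:50 baseline, bees that learned nothing would seem to avoid UV. The bias varies with apparatus, so measure it in unpunished controls given identical light exposure. Compare each group's safe-entry fraction with its own control's, and plot occupancy each second to check for reversals. When designing such experiments, calibrate on the intended readout and duration, here seeking the intensity ratio that splits first entries evenly.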